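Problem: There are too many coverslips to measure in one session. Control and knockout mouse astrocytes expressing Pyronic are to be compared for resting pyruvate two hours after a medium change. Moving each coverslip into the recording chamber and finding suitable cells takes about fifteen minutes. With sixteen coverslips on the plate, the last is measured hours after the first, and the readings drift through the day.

Test whether you can fix all the coverslips at the two-hour mark and image them afterward. Sequential live recording mixes genotype with elapsed time, and fixation need not erase the signal. Resting Pyronic and Laconic differences remain detectable in briefly fixed fly mushroom bodies, possibly because the sensor's conformation is preserved. That narrow evidence does not cover astrocytes, so validate first.

Expose spare cultures to pyruvate or buffer alone, confirming live that your dose lowers the ratio. Rinse parallel coverslips quickly in their respective solutions and fix them in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes. Rinse, mount in one medium, and excite near 458 nm. Unmix the background and calculate R = Venus/mTFP from the sensor's own fluorescence.

If the pyruvate-treated cells still have a clearly lower R after the planned storage time, process both genotypes identically and compare independent cultures. A higher R means less pyruvate. If the shift disappears, stagger the medium changes and record live. Uptake rates always require living cells.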